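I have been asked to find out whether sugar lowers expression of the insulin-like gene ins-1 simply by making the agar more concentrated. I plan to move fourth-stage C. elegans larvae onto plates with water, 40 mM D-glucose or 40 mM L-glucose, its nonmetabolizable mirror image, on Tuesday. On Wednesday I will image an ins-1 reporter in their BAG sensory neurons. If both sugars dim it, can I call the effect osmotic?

First I need to add 40 mM sorbitol plates to the same run. In worm BAG neurons, a day on either glucose at this dose lowers the ins-1 reporter, while equimolar sorbitol does not. My three groups would therefore make a nonosmotic response look osmotic. I will calculate confidence intervals for each glucose against water and against sorbitol, since a nonsignificant sorbitol effect alone proves little. If L-glucose differs from both, I will leave its effect unsubtracted and take sorbitol as my osmotic reference. I am preparing four sets of plates.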